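To see the cells that set a zebrafish's heartbeat, biologists use a genetic tag that makes them glow. The tag also lights cells on the heart's surface. In fish missing two particular developmental genes, these accumulate so conspicuously that a lost pacemaker can look like an enlarged one.

Immunologists count dendritic cells, the immune system's sentries, by a combination of surface proteins. In the mouse colon, some scavenging macrophages wear that combination too and get counted with them. Both errors come from trusting a badge without finding out who else wears it.

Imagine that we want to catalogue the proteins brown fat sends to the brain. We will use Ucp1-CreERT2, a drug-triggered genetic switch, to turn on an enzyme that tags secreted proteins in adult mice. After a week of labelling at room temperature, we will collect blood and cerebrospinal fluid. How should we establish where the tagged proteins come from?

The experiment lets a single badge certify an origin. Whenever other cells carry that badge, their output joins the intended cells' total. The switch is our version of the glowing tag, and any other cells that flip it could make brown fat seem to export proteins it never made.

Testing a selection of organs sounds sufficient. But this switch can operate in a small fraction of cells in the choroid plexus, even when the hypothalamus, striatum and peripheral organs test negative. The evidence is only qualitative, but the plexus makes cerebrospinal fluid, so local secretion could pass for long-distance delivery.

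Start by breeding the same line to mice whose cells turn red wherever the switch acts. Match age, drug schedule and temperature, then inspect organs widely and section the brain with its plexus intact. Let the red sites determine what to dissect, and test each by PCR for activation of the tagging gene. Name the plexus in the report, and if it is positive, confirm the proteins' origin with an independent driver.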